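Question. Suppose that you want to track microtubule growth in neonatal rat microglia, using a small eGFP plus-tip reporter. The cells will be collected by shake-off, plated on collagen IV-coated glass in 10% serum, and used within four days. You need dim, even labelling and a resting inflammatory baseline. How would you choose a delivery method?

Model answer. It is tempting to eliminate options by reputation: microglia resist AAV, and single-stranded vectors take a week. But statements about a whole family of tools hide differences among its members, and among the settings in which they are used.

Here the family is AAV, whose success depends on both the capsid and the cells' surroundings. Rejecting all of it could mean developing mRNA delivery, or buying a specialised capsid, when a catalogue vector would meet the deadline.

In neonatal mouse microglia cultured in serum, single-stranded AAV-DJ with a CBh promoter can give low, even expression within two days, without a detectable rise in inflammatory markers. The reason is unknown, results from other laboratories are mixed, and success in rat cells is only a possibility.

I would therefore pilot that vector at 5 × 10^4 genomes per cell and threefold either side. After two days, I would count fluorescent cells and keep the lowest dose giving trackable comets. I would compare Nos2, Ptgs2 and Il1b in virus-only, untreated and LPS-treated wells, and turn to mRNA or a specialised capsid if the pilot failed.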